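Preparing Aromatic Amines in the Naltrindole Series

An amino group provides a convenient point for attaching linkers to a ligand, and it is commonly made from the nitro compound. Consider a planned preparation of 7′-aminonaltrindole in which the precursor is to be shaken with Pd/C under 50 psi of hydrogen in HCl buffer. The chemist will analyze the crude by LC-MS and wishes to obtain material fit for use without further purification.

These conditions produce a monochlorinated amine alongside the intended one. The preferred reagents are Raney nickel and hydrazine, which furnish clean product in good yield, more rapidly and at lower cost.

A solution of 7′-nitronaltrindole (690 mg) in ethanol (30 mL) is treated with portions of wet Raney nickel (2 teaspoons), then dropwise with hydrazine (561 μL, 7.7 equivalents). The vented mixture is stirred under nitrogen at room temperature for 1 hour and filtered. Hydrazine's toxicity requires a hood, and the pyrophoric residue must remain wet.

Where palladium is preferred, the free base in acetic acid is the first alternative to try. Chlorination is not expected, but its absence should be confirmed. It appears as a separate LC-MS peak with a 3:1 isotope pair 34 and 36 units above the amine.

The site and mechanism are unresolved. Substitution may occur on the phenol ring, or the intermediate hydroxylamine may lose water and capture chloride. The latter route would require no phenol, so other nitroarenes merit a small trial before scale-up in HCl. For 7′-nitronaltrindole itself, the nickel procedure should be adopted.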